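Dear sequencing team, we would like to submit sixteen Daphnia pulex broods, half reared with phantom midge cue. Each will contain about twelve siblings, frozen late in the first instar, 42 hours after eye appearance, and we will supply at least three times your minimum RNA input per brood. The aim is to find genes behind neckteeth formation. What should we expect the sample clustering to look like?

Dear colleague,

With animals this small people usually ask about RNA yield, but your input leaves ample margin. The collection time is more likely to shape the picture. A stopwatch fixes age without fixing how far development has got, and just before a large physiological event, modest differences in progress can move more transcripts than an experimental stimulus does.

Your broods will be approaching a molt, some probably further along than others. If cue-treated broods are overrepresented among the slower ones, genes on their way up will seem repressed and those on their way down will seem induced. Both could end up on your neckteeth list.

Be prepared, then, for two clusters that follow molt sub-stage more closely than cue, with the treatments unevenly represented. This can happen at your time point, although timing will vary with clone and temperature.

Please keep the broods separate and send spares. We will mark kkv and nvd1 levels on the principal component plot, where premolt broods should be high for both and transitional broods intermediate. We will count treated and control broods in each sub-stage and test cue only where both have replicates, including a score from the two markers to account for finer phase differences. If the markers show no split, nothing needs excluding. If you can, also collect just after a molt, at roughly 30 or 56 hours depending on your clone, when the cue response may be easier to see.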